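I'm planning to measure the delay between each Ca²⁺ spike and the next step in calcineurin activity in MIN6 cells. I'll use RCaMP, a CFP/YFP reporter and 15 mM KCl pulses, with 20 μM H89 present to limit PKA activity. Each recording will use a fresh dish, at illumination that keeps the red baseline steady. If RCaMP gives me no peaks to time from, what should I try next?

Best answer: Bleaching is what most people would blame, but fresh dishes and a steady baseline make it a poor suspect.

Notice instead that something added for another purpose may also weaken the signal you're timing. Once a signal falls well below the concentration at which a probe binds it, the probe hardly changes, although events keep arriving on schedule.

For you, that addition is H89. It can erase the RCaMP response in KCl-pulsed MIN6 cells while Ca²⁺ spikes carry on, probably because early RCaMPs bind too weakly (Kd near 1 μM). You might throw out responding cells as failures, or raise the KCl and change the very delay you wanted.

Try a high-affinity indicator next, and ideally prepare it from the start. Transfect sister dishes with YC-Nano50 (Kd about 50 nM) plus RCaMP. Skip the calcineurin reporter there, as you couldn't separate two CFP/YFP signals. Keep your pulses identical and run with and without H89, adding it before pulse one and restoring it at each washout. Both indicators should track every pulse in the untreated dishes. In both conditions, take spikes from YC-Nano50's background-subtracted, baseline-normalised ratio, requiring rises that lock to the pulse, reverse, and beat a buffer-only exchange.

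If only YC-Nano50 responds, align the two sets by KCl onset. Treat the delay as approximate, since this indicator buffers Ca²⁺, and state that the spikes were measured in parallel cells.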